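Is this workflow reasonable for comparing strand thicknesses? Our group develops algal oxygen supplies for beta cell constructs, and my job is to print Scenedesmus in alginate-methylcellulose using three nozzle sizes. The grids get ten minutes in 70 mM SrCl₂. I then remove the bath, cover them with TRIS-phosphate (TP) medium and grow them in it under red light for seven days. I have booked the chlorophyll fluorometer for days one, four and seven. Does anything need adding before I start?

Best answer: You can run it as written.

The transfer after crosslinking becomes a concern when printed Scenedesmus goes straight from strontium into a mammalian-type medium, such as an RPMI blend. There the algae may die over a few days despite a normal appearance, and five minutes in TP beforehand protects them. Your grids go into TP and stay there, so a separate soak would add nothing. Nor should worry about strontium phosphate put you off, as these gels hold together in TP.

For the nozzle comparison, print several replicate grids per size from one batch of ink, and keep the medium volume and illumination equal. At each session, measure the steady fluorescence under light, F, and the peak during a saturating pulse, Fm′. The yield is Y(II) = (Fm′ − F)/Fm′. Use the same instrument settings and probe distance throughout, and photograph the grids to follow their greening. Then compare the sizes at each time point, treating each grid as one replicate.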